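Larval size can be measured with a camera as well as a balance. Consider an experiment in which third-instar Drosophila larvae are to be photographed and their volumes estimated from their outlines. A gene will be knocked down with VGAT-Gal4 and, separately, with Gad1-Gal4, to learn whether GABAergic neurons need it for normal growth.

Equally small outlines need not originate in the same neurons. The characterised lines label different, only partly GABA-positive populations, and VGAT-Gal4 alone includes the growth-regulating insulin-producing cells. Test those cells with Ilp2-Gal4 even when insulin signalling seems normal, then repeat while shielding them with Ilp2-lexA::VP16 and lexAOP-Gal80. Shielding is also worth trying with VGAT-Gal4, although unproven there. Confirm it by staining for the target protein. Restored size implicates these cells for the driver tested. Name each requirement after its driver until the GABA-positive subset is shown to account for it.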